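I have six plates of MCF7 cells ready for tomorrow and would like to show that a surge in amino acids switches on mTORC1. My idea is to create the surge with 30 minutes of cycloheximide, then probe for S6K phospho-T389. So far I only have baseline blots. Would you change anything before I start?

Yes, create the surge by feeding. Take amino acids away for 50 minutes, return them to three plates for 10, mock-treat the others, and compare phospho-T389 normalized to total S6K.

Cycloheximide could raise your signal by draining NPRL2, a subunit of the inhibitory GATOR1 complex, so buildup would not be the only explanation. Overexpressed, tagged NPRL2 halves in about 15 minutes. Your cells' own protein may be steadier, and causation is unproven, so if you must use the drug, track NPRL2 and check whether amino acids and phosphorylation go up before it declines.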